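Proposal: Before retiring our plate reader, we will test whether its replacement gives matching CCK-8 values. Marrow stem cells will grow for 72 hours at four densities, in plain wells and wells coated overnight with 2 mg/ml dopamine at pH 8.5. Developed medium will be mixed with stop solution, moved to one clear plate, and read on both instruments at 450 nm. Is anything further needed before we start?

Review: Colour development between readings is no concern, since the reaction will have been stopped.

A multi-day culture on an adhesive film does catch the eye, because surfaces that help cells stick can also slow their division. With polydopamine, an early rise in signal can become a deficit over 24–72 hours, reflecting fewer cells of unchanged activity. This is unexplained and not seen by every lab, so check it whenever growth is the question.

It may well happen here, but it could only mislead a comparison between surfaces. You are comparing instruments on the very same liquid, and a well with fewer cells is paler for both.

Proceed as written. Subtract blanks, pair the two readings for each well, and plot their difference against their mean.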